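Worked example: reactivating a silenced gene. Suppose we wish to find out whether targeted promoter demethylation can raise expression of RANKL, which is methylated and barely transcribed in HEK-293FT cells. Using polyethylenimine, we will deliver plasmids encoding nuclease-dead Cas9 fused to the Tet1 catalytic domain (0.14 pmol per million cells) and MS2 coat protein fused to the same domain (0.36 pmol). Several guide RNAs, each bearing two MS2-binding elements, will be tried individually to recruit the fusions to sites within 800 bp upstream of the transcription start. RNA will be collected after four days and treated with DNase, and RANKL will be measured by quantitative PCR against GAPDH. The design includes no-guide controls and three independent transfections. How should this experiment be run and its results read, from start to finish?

Let's follow a cell through the four days. It takes up polyethylenimine complexes within hours and makes the fusions and guide over the next day or two. Tet1 then oxidizes methylcytosines near the bound site, and repair or replication replaces them with unmethylated cytosine. With roughly one division a day, there is time for both demethylation and transcription.

Could the effect have faded by harvest? Plasmids dilute and methylation can return, but we would need to lose most of the editor and remethylate the promoter within a day or two. Expression in these cells usually remains substantial at day four, so that is unlikely.

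Our cell also experiences transfection stress and increasing crowding, which could shift RANKL or GAPDH. The no-guide cells share both, along with any untargeted Tet1 activity, so these should not create a guide-specific rise in healthy cultures.

Lastly, the cell has a bulky complex sitting on its promoter, which might alter transcription without demethylation. We have attached no conventional activation domain, so demethylation is the likelier cause of an increase, although RNA alone cannot prove it.

We can therefore run the experiment as planned. We seed with room for growth, transfect the stated amounts with each guide, and equalize total DNA using empty guide vector. We refresh the medium, check delivery, and split all groups alike if needed. On day four we lyse promptly, treat the RNA with DNase, and run qPCR with no-reverse-transcriptase controls. We check that GAPDH is steady and baseline RANKL is quantifiable, then calculate ΔΔCt against no-guide cells for each transfection. We expect modest, probably severalfold, increases with some guides and little with others. A reproducible rise indicates targeted activation, which we attribute to demethylation by following up with bisulfite sequencing and catalytically inactive Tet1. A negative guide may simply have missed the relevant CpGs.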